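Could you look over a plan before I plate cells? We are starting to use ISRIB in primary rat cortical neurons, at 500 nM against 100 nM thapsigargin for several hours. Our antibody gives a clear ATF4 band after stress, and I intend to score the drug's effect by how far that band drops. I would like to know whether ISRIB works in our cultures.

Add a translation assay, because that band may barely drop even when ISRIB works. These neurons can retain ATF4 while regaining some protein synthesis.

Compare vehicle, thapsigargin, and thapsigargin with either ISRIB or the PERK inhibitor GSK2606414 at 2 µM. Measure ATF4 and single-neuron homopropargylglycine incorporation in each. Expect both drugs to improve incorporation, but only PERK inhibition to cut neuronal ATF4 sharply. Confirm your stock in HEK293 cells, where ISRIB should block ATF4. Results vary among labs, so check both outputs yourself, and count recovered translation as evidence of activity.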